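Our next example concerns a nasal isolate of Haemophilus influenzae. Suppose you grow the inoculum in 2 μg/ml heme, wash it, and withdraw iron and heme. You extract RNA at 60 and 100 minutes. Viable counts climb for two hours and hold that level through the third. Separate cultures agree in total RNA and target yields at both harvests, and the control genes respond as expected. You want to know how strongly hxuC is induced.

Ask what happened after sampling. Had counts slipped reproducibly, even a little, you would doubt the earlier RNA, including any taken at the peak, and revisit the heme in the inoculum. Starved cells can give erratic transcripts before they start dying. Here, viability holds well beyond both harvests and the RNA is reproducible, so carry on normally. Subtract gyrA Ct from hxuC Ct, then subtract the replete difference from the depleted difference. That gives ΔΔCt, and your induction is 2^(−ΔΔCt).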